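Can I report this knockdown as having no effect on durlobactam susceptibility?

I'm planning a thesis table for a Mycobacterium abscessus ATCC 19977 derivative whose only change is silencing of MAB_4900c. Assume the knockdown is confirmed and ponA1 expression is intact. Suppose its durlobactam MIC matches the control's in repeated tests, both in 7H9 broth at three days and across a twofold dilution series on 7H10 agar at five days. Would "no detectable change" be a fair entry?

A hasty answer would reject your negative result on the grounds that broth can hide durlobactam resistance, and would send you off to repeat work that your scenario already includes.

That concern applies when an unchanged broth MIC is the only evidence. In ATCC 19977, loss of PonA1 pushes the MIC up more than sixteenfold on 7H10 agar at five days, although 7H9 broth at three days shows a doubling at most. Intact ponA1 would not settle the matter either, because some other resistant mutants rise four- to eightfold on agar and only twofold in broth.

The deciding fact is that your knockdown also matches its control on five-day agar. Those are the very conditions under which the hidden resistance shows itself. With both formats in agreement, the ordinary reading of your broth result is right, and you need no further assay for this table.

List both MICs with their media and reading times, and write that silencing MAB_4900c caused no detectable change in durlobactam susceptibility under these conditions.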